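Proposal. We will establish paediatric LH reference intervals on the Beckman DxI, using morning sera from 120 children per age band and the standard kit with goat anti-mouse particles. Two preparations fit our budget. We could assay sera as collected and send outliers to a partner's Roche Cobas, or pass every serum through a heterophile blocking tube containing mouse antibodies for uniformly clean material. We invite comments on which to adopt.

Review. The second option introduces into every specimen a substance that the kit can capture. Treating all specimens alike guarantees neither a harmless effect nor an equal one when the treatment can react with the measuring system. In this case the blocker's mouse antibodies probably interact with the anti-mouse particles. Whatever the mechanism, the resulting errors run mainly upward, and a reference limit depends on the very tail that they would populate. An inflated upper limit could make children with early puberty appear normal.

Adopt the first option. With Beckman LH, these tubes produce spurious rises of 2- to 40-fold in a substantial minority of sera, while most change little and Roche readings stay stable. The frequency in healthy children is uncertain, but no single correction factor could undo so uneven an effect, and a steady median would offer no reassurance.

Build the intervals from untreated sera. Run a spread of ordinary untreated specimens on both platforms to establish their usual bias, then investigate outliers that disagree by clearly more than that.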